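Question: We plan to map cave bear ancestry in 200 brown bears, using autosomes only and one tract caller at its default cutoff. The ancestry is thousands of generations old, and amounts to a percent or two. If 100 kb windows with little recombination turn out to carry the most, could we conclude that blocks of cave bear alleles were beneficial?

Best answer: You would be comparing estimates between groups whose objects differ in size. When size feeds into an estimate, one group can come out ahead with no real excess. Dopamine transporter scans do this: after scaling to a template, a fixed sample of bright voxels covers only the hottest core in small-headed people, inflating their score.

Your low-recombination windows hold longer tracts, which callers catch more readily. I would suspect that they could look enriched without any benefit to the bears.

Neanderthal maps are the warning. Callers agree only weakly at tens to hundreds of kilobases, and need several megabases to agree well. Some callers and cutoffs give a negative fine-scale correlation with recombination, probably for this reason. Bears may have different limits, so add other callers, vary the cutoff, and try mean posteriors. Compare the maps at each wavelet scale. Infer selection only from correlations that persist across these choices at scales where the maps agree, and treat a purely fine-scale negative one as a suspected artifact.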